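Calcium precipitation is supposed to collect alginate from seaweed for weighing. From mild extracts it also collects other polysaccharides, so the balance can report far more alginate than the pellet holds.

Tumor size is supposed to track surviving cancer. Under some combinations of diet and drug, cancer cells die without shrinkage, probably because fluid and debris take their place. In both cases, a mixture is booked as a single ingredient. Our formulation users should keep this in mind.

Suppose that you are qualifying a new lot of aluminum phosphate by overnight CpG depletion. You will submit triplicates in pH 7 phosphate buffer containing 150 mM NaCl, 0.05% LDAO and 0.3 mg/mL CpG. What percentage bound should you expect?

That percentage pools all material absent from the supernatant, so any second sink raises it. Depletion is your pellet weight or tumor size, and adsorption may be a small share, because this adjuvant is negative and repels CpG. You might see roughly 10–40% and credit the lot with capacity that it lacks.

LDAO at 0.05% can itself remove CpG, apparently by precipitating it, even at neutral pH in physiological salt with no visible solid. Experience varies among laboratories, so please include two aluminum-free CpG controls, one with LDAO and one without, processed like your samples. The first may also lose CpG, and only the second will reveal that. If it does, reduce or omit LDAO and confirm full recovery before requesting a binding figure.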